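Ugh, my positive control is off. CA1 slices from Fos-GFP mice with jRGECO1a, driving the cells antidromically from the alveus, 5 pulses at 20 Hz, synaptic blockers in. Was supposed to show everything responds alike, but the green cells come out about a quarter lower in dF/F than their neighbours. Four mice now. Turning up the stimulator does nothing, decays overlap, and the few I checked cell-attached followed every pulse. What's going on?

Most likely the difference is real. In slices, Fos-induced CA1 pyramidal cells tend to give smaller calcium transients per spike with similar decays, for unknown reasons. Your cells already follow every pulse, so stronger stimulation cannot help.

Still, rule out GFP leaking into your red channel, which inflates F0. Compare raw dF and F0 separately. Similar dF, with F0 rising with green brightness, points to bleed-through. On the next slice, excite only jRGECO1a, at around 1,080 to 1,100 nm for two-photon or 560 nm for one-photon. If the gap closes, rescue the existing data by measuring the red-to-green ratio in GFP-only tissue at identical settings, then subtracting that fraction of each cell's green signal before calculating dF/F.

If the green cells are instead dimmer in red, they may express less jRGECO1a, so background makes up more of their F0. Subtract background and compare neighbours matched for depth and red brightness, avoiding bright puncta, which respond poorly. Patching with a red calcium dye tests this independently of expression.

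If the gap survives both, make your control a calibration. Evoke known spike counts, including bursts, in current-clamped jRGECO1a neighbours, and calculate g, the integrated dF/F per spike in green cells divided by that in non-green cells. If responses are roughly linear, divide your experimental green-to-non-green ratio of integrated dF/F per second by g to estimate relative firing. With g = 0.75, equal signals would mean a third more spikes. Report uncertainty across mice, give a range if g varies with spike count, and treat any correction in vivo as provisional.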